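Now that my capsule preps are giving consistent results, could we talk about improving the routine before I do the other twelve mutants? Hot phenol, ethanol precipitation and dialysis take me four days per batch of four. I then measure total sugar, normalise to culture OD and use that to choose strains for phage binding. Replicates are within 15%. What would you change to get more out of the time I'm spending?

I'd stop purifying capsule from every mutant. Your reproducibility is fine, but twelve more working days is a lot to spend choosing strains, especially as capsule amount doesn't reliably predict phage binding.

1. Test binding on all twelve first. Start with about 10^8 cells/mL at an MOI of 0.01, and titre free phage after ten minutes and again at sixty to catch slow binders. For strains the phage grows on, stop before progeny emerge. Include the parent, a cell-free blank and a capsule-negative strain if you have one.

2. Measure capsule with a small detergent extraction, as is standard for Klebsiella. Mix 500 µL of culture with 100 µL of 1% Zwittergent 3-14 in 100 mM citric acid, pH 2, and heat at 50°C for 20 minutes. Spin, add 300 µL of supernatant to 1.2 mL of ethanol, and chill for 30 minutes. Pellet, dry and dissolve in 200 µL of water. All twelve fit into a day.

3. Assay uronic acid if your capsule contains it, because total sugar also counts LPS and residual medium sugars. Add 1.2 mL of 12.5 mM tetraborate in concentrated sulfuric acid, heat at 100°C for five minutes in a hood, and cool. Read at 520 nm before and after adding 20 µL of 0.15% 3-phenylphenol in 0.5% NaOH. Use glucuronic acid standards and normalise to OD as before.

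4. Check the shortcut on the four strains you've already measured. If it reproduces their clear differences, run the rest from three independent cultures, harvested at the same growth stage. Extract whole culture, since mucoid cells pellet poorly, and assay supernatant separately if you suspect shedding.

5. Keep hot phenol for the two or three strains you need for composition or binding inhibition experiments. If a rough mutant still binds, it may retain large polymer. The evidence for this is mixed, so check before calling its binding capsule-independent. Run extracts from about 10^9 CFU each of that mutant, the parent and a nonbinder on 12% SDS-PAGE, stain with alcian blue and compare sizes. The stain isn't capsule-specific, so confirm any large material with capsule antiserum or a specific depolymerase.

If your capsule is neutral or the shortcut disagrees, keep your current method and stagger the batches, extracting the next while the last dialyses. Growing and freezing all the samples together also removes a source of batch variation.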